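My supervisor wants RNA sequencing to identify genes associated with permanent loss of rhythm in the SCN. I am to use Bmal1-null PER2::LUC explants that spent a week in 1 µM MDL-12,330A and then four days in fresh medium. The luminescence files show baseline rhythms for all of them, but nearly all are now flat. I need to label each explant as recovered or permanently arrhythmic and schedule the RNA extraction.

The sequencing comparison depends on those labels, and I cannot assign them yet. These explants have had a single washout. After this treatment, most Bmal1-null tissue needs two, even when wild type rebounds at once. Extracting now could fill my "permanent" group with slices that were able to restart, and lysis would destroy my chance to find out.

First I will give every explant another new dish with 1.2 mL of warm, inhibitor-free medium and 0.1 mM luciferin, then record it sealed at 36 °C for no less than a week. Vehicle and wild-type slices will follow the same schedule, and spare mutants kept in fresh inhibitor would reveal any handling effect.

My labels will be recovered after one change, recovered after two, and still arrhythmic. Recovery will mean recurring peaks in drift-corrected data, judged against the explant's own earlier intervals. The two-change pattern is only lightly documented, so these records will be my check on it. Remaining flat slices need viability testing, and I should warn my supervisor that there may be too few to sequence.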